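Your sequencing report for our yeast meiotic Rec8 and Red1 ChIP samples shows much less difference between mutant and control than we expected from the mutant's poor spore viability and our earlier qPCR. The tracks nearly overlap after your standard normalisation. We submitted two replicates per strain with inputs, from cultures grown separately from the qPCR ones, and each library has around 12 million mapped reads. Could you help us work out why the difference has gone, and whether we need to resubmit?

Most likely our normalisation hid a genome-wide reduction, because scaling libraries to equal depth erases uniform changes. Your read depth is ample, so don't resubmit yet.

1. To test for uniform loss, run your qPCR on leftover ChIP and input material, as percent input. If the difference persists, scaling is responsible.
2. If it doesn't, these cultures may have differed in meiotic timing or entry. Check any saved flow cytometry samples or spreads, and repeat with matched cultures if necessary.
3. To exclude a sample swap, we can check the mutation in your input reads.

Quantifying a global loss by sequencing needs new ChIPs, with a fixed proportion of distinguishable meiotic cells, such as S288c into SK1, added before lysis. Otherwise, report your existing tracks for binding pattern and qPCR for amount.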